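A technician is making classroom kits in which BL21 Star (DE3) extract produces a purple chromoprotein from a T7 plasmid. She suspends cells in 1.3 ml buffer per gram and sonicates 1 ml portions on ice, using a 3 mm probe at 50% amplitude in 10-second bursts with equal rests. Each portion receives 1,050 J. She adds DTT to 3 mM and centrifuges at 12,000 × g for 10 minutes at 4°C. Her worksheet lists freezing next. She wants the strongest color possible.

Question 1. Should she freeze the extract now?

She should treat it first. Her dose is 1,050 J divided by 1 ml, nearly twice the 540 J/ml optimum for these settings. Direct freezing suits optimally lysed BL21 Star, but harsher sonication lowers activity, and a warm incubation known as run-off helps restore it. Knowing the strain and promoter is therefore not enough.

Question 2. What exactly should she do, and how can she tell whether it worked?

She should reserve an untreated sample, keep the remaining supernatant at 37°C for one hour, repeat the centrifugation, and flash-freeze the resulting supernatant. Because the benefit is not established for every protein, she should express the chromoprotein itself in both extracts, in triplicate, for 20 hours at 30°C. Treated soluble yield divided by untreated yield should exceed one.

Question 3. Should every future kit batch get this incubation?

No, because its value depends on lysis energy. Recovery may be partial, and sonicating at about 540 J/ml followed by immediate freezing is usually best. The worksheet should specify dose and finishing treatment together.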